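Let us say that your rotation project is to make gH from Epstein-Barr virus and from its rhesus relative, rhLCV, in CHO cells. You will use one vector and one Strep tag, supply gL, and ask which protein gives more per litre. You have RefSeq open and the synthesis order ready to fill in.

Before you paste, look at residue 614. Around there, rhLCV gH in RefSeq NC_006146.1 has five residues in place of four found in PX501811, an infectious clone of the same strain. The frame holds and identity stays high, so you would hardly notice, and sequencing your plasmid against your order won't tell you. But the RefSeq protein reportedly expresses far worse from mammalian constructs, and you might blame the species. So translate your design, line it up with PX501811 at that spot, and order the PX501811 version first.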